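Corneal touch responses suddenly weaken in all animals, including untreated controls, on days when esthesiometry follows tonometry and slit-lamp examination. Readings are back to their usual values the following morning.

The likeliest cause is topical anesthetic left over from tonometry. Proparacaine or oxybuprocaine would blunt responses in every group and wear off by morning, and subtle effects can last an hour or more. Check the fluorescein used at the slit lamp too, because some combination drops contain an anesthetic.

If no anesthetic drops are used, look for sedation or isoflurane during the examinations, since either suppresses the blink reflex. In fully awake animals, the remaining candidates are prolonged restraint, bright light and repeated corneal contact, which can cause stress analgesia or habituation.

The fix is the same for all of these. Do esthesiometry first, in awake, settled animals before any drops, or give it a separate day. To confirm the cause, measure a few controls, put only the usual examination drops in one eye and saline in the other, and retest at 15, 30, 60 and 120 minutes. A loss in the treated eye alone implicates the drops. If neither eye changes, repeat with the sedation or handling alone.

Flag the readings already taken after examinations and exclude them from the sensitivity analysis rather than correcting them against controls, since the suppression may differ in damaged corneas. Overnight recovery makes lasting injury very unlikely.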